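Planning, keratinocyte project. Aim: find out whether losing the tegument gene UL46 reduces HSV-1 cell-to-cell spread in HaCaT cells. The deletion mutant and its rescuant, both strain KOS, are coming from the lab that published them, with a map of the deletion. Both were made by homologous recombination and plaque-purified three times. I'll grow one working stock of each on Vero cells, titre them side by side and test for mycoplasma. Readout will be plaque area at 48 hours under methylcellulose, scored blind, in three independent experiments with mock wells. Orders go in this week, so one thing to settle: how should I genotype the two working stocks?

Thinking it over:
PCR across the deletion, with Sanger reads of the products, would tell me that the tubes are the right way round and that the map is accurate. But I want to attribute a smaller plaque to UL46, so I need to consider whether knowing that one locus is enough.

Unequal input doesn't worry me much, since I'm titring side by side and measuring the area of individual plaques. Oddities of the KOS background should be shared by both viruses and cancel out. The deletion might disturb neighbouring UL47, whose transcript ends at the same place, but the map will show me what was removed, and no choice of genotyping method would measure that effect on expression.

Changes elsewhere in the genome are harder to dismiss. Each virus went through recombination and three single-plaque bottlenecks, which can fix whatever mutation the chosen plaque happens to carry. If the rescuant was made from this mutant, it controls for changes they share, but not for ones gained or lost afterwards, including during my Vero expansion. Plaque size responds to many genes. A damaged gE or gI in the mutant would look just like the spread defect I'm after, while a fusogenic gB or gK variant in the rescuant could widen the gap from the other side. Both stocks would pass PCR. My three experiments would then agree nicely, because all three draw on the same two stocks.

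I think the pair is probably fine, but I'm not sure enough to rest the whole conclusion on it when two 152 kb genomes are cheap to read. I'll order short-read whole-genome sequencing of both working stocks, using DNA from nuclease-treated virions and aiming for a few hundredfold coverage. That confirms the deletion and repair while letting me compare everything else that maps reliably, including mixed variants. If they differ substantially in a plausible spread gene, I'll replace the affected stock before measuring plaques.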